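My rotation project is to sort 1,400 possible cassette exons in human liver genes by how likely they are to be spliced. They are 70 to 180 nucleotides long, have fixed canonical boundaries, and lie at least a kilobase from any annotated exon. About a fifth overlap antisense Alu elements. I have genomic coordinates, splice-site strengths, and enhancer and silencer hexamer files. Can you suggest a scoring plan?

Make each candidate's surrounding intron its control. Spliced exons are generally richer in enhancers and poorer in silencers than nearby sequence, while most pseudo-exons are not. Looking only between the splice sites throws away that evidence, which is particularly valuable for silencers.

First, cut three sense-strand windows: the candidate less 3 bases at either end, intronic positions −120 to −21, and intronic positions +7 to +106. Next, search each window and mark the bases touched by any hexamer, without double counting. Let De be the marked share of the candidate and Di the marked share of the 200 intronic bases. Then compute (De − Di) / max(De, Di) separately for the two files, returning zero if both shares are zero. Higher enhancer values and lower silencer values move a candidate up.

Rank your antisense Alu group against Alu pseudo-exons. Those repeats are naturally short of silencers, so even unspliced copies score around −0.4, much like real exons. For the others, verify your code with annotated exons and repeat-free pseudo-exons, expecting the latter to center near zero.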